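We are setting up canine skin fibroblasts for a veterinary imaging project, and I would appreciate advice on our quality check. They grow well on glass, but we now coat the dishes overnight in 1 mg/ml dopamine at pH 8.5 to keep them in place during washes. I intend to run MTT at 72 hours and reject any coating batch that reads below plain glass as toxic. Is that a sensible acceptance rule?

An MTT signal is the product of cell number and activity per cell. Contact with polydopamine can boost attachment while slowing division, so healthy cultures may exceed glass initially and fall behind over 24–72 hours. Your rule could therefore reject harmless batches. Read at 6, 24, 48 and 72 hours against time-matched glass, and divide blank-corrected signals by DNA-based cell counts. Rising counts, unchanged activity per cell and reduced EdU labeling point to slower growth. Results differ among laboratories, so test this in your fibroblasts before setting a threshold.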